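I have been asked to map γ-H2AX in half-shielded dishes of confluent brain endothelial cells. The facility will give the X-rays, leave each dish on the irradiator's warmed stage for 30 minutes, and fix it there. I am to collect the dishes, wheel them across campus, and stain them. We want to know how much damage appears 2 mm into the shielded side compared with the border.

Does the trolley ride matter? Moving these monolayers between irradiation and fixation lowers the distant bystander signal relative to the border at half an hour, so with live cells I would object. But mine will already be fixed when I collect them. Signalling will have stopped and the marks will be preserved, so sloshing cannot change the profile. There is no reason to add a transport comparison. I will wheel them over under buffer, stain them alongside the unirradiated controls, and score the border and the 2 mm band as usual.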